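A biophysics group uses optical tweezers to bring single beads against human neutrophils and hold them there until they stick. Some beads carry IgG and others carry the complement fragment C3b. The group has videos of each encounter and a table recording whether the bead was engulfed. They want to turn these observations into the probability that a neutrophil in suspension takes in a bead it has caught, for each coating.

The table estimates the probability of engulfment after an imposed contact. That can be high for both coatings even though freely caught C3b beads often stay outside while most IgG beads enter. Sustained contact or handling may encourage engulfment, although the cause is unproven and no general conversion exists. Keep the videos for mechanics, and derive the probability from free encounters.

Suppose the average cell carries I beads inside and S on its surface, each of brightness b. If internalization leaves brightness unchanged, the background-subtracted mean over all cells is

U = b(I + S).

A quencher that cannot enter cells dims only surface beads, leaving a fraction r of their signal:

Q = b(I + rS).

We want f = I/(I + S). Dividing gives Q/U = f + r(1 − f), so

f = (Q/U − r)/(1 − r).

This works because means add up every bead. Percent-positive values do not, since one internal bead keeps a cell positive.

To obtain these quantities, attach an Atto647 oligonucleotide covalently to beads and coat them at matched opsonin densities, leaving some uncoated. Shake about ten beads per cell in serum-free medium at 37°C for 10–25 minutes, with coatings titrated below the uptake plateau, where differences vanish. Chill and split each sample. Add buffer to one half and the complementary BlackBerry Quencher oligonucleotide, at 1 µM final, to the other. Fix after ten minutes on ice.

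On a flow cytometer, the neutrophil gate supplies U and Q. A separate free-bead gate supplies r, the quenched signal divided by the unquenched, which should be near zero. Compare f within donors and confirm bead location by confocal microscopy. Before contrasting f with the tweezer counts, match bead size, temperature, antibody source and cell isolation.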